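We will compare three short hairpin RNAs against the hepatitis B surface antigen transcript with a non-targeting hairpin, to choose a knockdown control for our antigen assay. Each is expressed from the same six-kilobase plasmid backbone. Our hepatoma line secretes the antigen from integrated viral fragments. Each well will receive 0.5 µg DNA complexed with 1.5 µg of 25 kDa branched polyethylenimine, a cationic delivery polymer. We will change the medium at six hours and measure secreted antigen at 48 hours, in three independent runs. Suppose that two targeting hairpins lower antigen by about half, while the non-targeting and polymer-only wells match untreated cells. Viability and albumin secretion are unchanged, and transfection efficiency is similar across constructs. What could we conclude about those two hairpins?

Branched polyethylenimine can injure membranes and stress cells, and stressed cells secrete less. Could delivery alone account for the drop? Free polymer behaves differently from polymer bound to DNA, so the polymer-only wells would not settle that by themselves. But the non-targeting wells receive the same backbone at the same three-to-one mass ratio, and they match untreated cells. With similar transfection efficiency across constructs, neither the complexes nor unequal delivery explains the difference.

Might those two hairpins instead harm the cells through unintended targets? If antigen halved because cells were lost or secretion slowed generally, viability or albumin should fall too, and neither does. A selective indirect effect remains conceivable, but two different hairpins would each have to produce it by accident. Their shared target is a much simpler explanation. The third hairpin need not work, since target accessibility and processing vary.

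Does it matter that the antigen comes from integrated fragments? These are transcribed into messenger RNA that is exported to the cytoplasm, where processed hairpins act. There is also no co-transfected antigen plasmid whose uptake or expression could be reduced by competition. The result would say nothing about viral replication, but a control for an antigen assay does not need to.

Is a reduction of only half suspicious at 48 hours? Hairpins take time to be expressed, previously made protein continues to leave the cells, and untransfected cells keep secreting. Everything released after the six-hour medium change accumulates in the sample. For illustration, reaching seventy percent of cells and cutting their average output by seventy percent would lower the total by about half. These effects understate the knockdown in each transfected cell, and agreement across three independent runs would make chance an unlikely explanation.

I would conclude with good confidence that both hairpins specifically reduce secreted surface antigen by about half under these conditions, most likely by knocking down its transcript. Either is a suitable knockdown control, and the comparison can proceed as planned.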